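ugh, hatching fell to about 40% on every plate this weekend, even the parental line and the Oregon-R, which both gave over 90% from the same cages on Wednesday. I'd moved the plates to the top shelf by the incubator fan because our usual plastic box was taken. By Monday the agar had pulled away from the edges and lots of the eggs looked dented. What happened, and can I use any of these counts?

The eggs almost certainly dried out. Without the box, the fan was blowing straight over the plates, which explains the shrunken agar, the dented eggs and both controls failing together. Your flies are very likely fine.

Don't use these counts for hatch rates, even normalized to Oregon-R. Drying varies with plate position, and genotypes may tolerate it differently, so the losses can't be corrected for. Record the run as excluded for desiccation and keep Wednesday's data.

Repeat from the same cages with fresh, fairly thick plates. Put them, lids on, in any lidded food tub with wet paper towel in the bottom and the lid slightly loose, on your usual shelf away from the fan. A zip bag with a damp towel also works. At 25°C, score about 30 to 36 hours after the collection ends, or at 48 hours if the mutant is slow, and keep yeast to a small dab away from the eggs so that you can see the empty shells.

Controls back above 90% will settle it. If they stay low on moist plates, check the temperature with a separate thermometer, then try a new batch of agar and younger parents. It's worth checking the cages today too, in case their food dried out over the weekend, and labelling the new tub as yours.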